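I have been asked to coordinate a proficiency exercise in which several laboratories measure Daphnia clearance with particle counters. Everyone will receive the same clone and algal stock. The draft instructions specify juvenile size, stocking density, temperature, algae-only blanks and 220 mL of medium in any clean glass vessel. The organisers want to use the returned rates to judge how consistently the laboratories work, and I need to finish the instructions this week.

I should specify one internal diameter and water depth for everyone: 8.0 cm and about 4.4 cm will hold our 220 mL. Fixing volume alone leaves depth divided by diameter free to vary. As that ratio rises, Daphnia swim more slowly and clear less, so a careful laboratory with narrow beakers could look faulty. Its blanks and oxygen could be perfectly normal, because the change lies in the animals' feeding. Anyone who must use other glassware will need to run it alongside the specified vessel and measure the difference.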